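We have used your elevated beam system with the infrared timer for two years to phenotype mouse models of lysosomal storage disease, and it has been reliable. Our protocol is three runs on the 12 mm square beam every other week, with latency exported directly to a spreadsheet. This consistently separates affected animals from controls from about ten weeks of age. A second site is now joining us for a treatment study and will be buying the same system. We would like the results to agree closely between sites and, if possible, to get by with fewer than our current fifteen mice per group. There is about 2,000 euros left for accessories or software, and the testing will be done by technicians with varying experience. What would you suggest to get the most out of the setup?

I would spend the money on video scoring of hindfoot slips, which often reveals deficits that latency misses and depends less on motivation. Allow roughly 700 euros per site for matching cameras (60 to 120 fps), rigid mounts, lights and mirrors, leaving the rest for a joint training visit. BORIS is free and suits manual scoring, while DeepLabCut is worthwhile if someone can maintain it.

- Share one protocol covering training, lighting, time of day, cleaning, stalls and falls. Be strict about prompting, since technicians differ greatly there.
- Match beam height and sensor spacing, and check both timers against video.
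- Have everyone score the same 20 clips before starting, then score study videos blind, ideally centrally.
- Classify every run as walked, crawled (belly dragging or clasping the sides) or failed, since a treated mouse that crawls quickly could look rescued on latency alone. Whether crawling hides a deficit varies between labs and models, so compare crawled and walked times in yours, and pilot a couple of narrower beams.
- Randomize within each site, balancing sex and litter, so site differences cannot mimic a treatment effect.
- Record two pretreatment sessions and analyze log latency in a mixed model with baseline, site and repeated measurements per mouse.

Baseline adjustment is your best chance of using fewer animals. A correlation of 0.6 between baseline and outcome cuts the required number by about a third, though presymptomatic baselines may predict less well. Estimate this from your existing data, and keep fifteen until a power calculation supports fewer, because partial rescue is harder to detect than a genotype difference.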